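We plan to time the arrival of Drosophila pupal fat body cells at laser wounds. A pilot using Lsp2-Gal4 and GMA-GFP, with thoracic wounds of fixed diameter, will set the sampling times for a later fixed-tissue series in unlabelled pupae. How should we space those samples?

The timetable will pass from cells with a marker on their propulsive machinery to cells without one. Aids to measurement can change a system's timing. Electrically pacing cultured heart cells, for instance, can hide differences in beat duration that appear during spontaneous beating.

Here GMA-GFP alters migration speed, apparently reducing it. If that extends to wound approach, the pilot will run late and our samples could miss the first arrivals.

Settle the reporter before the schedule. With this driver, use LifeAct-GFP, which does not significantly affect migration speed. Utrophin-GFP slows cells and visibly disrupts actin, while GMA-GFP's effect escapes inspection, so good pictures and prior use are insufficient. Pilot nuclear mCherry with and without LifeAct-GFP, starting with about twenty wounded pupae each, and space the samples to bracket the reporter-free arrival times.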